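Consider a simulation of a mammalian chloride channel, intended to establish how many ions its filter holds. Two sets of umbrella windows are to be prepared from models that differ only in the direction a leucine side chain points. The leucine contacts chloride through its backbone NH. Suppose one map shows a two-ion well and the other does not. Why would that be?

A residue's rotamer can reshape an ion map without the side chain touching the ions. This is established for CLC-ec1 with CHARMM36 and E148 protonated outside the pore. Restraining F357 χ1 near −160° yields a two-ion minimum, whereas restraining it near −70° or freeing it in short windows does not. The influence probably passes through the coordinating backbone. Why free windows lack the well is unsettled: flips may be too rare, or the restraint may favor a state that is otherwise unfavorable.

A different channel needs its own test. Follow the leucine torsions in every window, and rerun both rotamers unrestrained at the two-ion state, the reference state, entry and exit. Duplicate one start with new velocities. A larger mean-force gap between rotamers than between duplicates demonstrates incomplete sampling, without showing which map is right.

In that event, calculate a restrained map per rotamer and torsional profiles per occupancy. Then bias torsion and ions together, converge from both models, and count the ions after integrating out the torsion.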